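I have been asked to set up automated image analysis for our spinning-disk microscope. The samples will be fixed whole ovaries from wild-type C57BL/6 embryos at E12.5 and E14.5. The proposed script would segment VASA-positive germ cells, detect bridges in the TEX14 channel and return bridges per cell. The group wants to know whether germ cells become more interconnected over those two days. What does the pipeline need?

It needs a RacGAP channel before it needs any code. TEX14 marks only about half of RacGAP rings at E12.5, against roughly 90% at E14.5. Even a flawless TEX14 detector will therefore report a rise, while RacGAP rings per germ cell show none.

My instinct would be to reject debris by accepting only double-positive objects, but that filter halves the early count too. I will detect rings in each channel independently and use VASA to keep those between germ cells.

I will acquire at 0.5 µm z-steps, score three optical sections 10 µm apart and fix one rule for partial TEX14 labeling. Each ovary gets three outputs: RacGAP rings per germ cell, TEX14 rings per germ cell and the fraction of RacGAP rings with TEX14.

The script cannot tell me what RacGAP-only rings are. They could be young bridges or transient midbodies left by division, and the two would mean different things for connectivity. I will export both counts side by side and label neither column "connectivity."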